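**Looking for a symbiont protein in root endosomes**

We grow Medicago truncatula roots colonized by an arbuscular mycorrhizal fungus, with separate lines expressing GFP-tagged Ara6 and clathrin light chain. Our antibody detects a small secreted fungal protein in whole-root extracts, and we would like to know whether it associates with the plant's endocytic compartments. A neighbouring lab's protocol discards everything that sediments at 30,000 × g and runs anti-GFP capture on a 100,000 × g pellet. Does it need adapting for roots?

The change that matters most is to keep the 30,000 × g pellet and give it priority for capture. Plant endocytic vesicles uncoat slowly, so clathrin, like Ara6, can mark compartments much bigger than a newly formed vesicle. In infected leaves, microbial effectors come down with these baits mostly from the slower pellet. The borrowed protocol could therefore leave you with a false negative.

That preference has a narrow basis and is not established for mycorrhizal roots, so test it in your first preparation. Grind well-colonized roots without detergent, remove debris, and collect pellets at 30,000 × g and then 100,000 × g. Resuspend each in detergent-free buffer and give each its own beads. From equal root masses, compare the total fungal protein eluted and its ratio to captured bait, then continue with the better fraction.

Do not choose from crude pellet blots, where plant and fungal vesicles are mixed. Also verify that capture removes plastid, Golgi and endoplasmic reticulum markers. Describe a positive as association unless something like protease protection shows that the protein is enclosed.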